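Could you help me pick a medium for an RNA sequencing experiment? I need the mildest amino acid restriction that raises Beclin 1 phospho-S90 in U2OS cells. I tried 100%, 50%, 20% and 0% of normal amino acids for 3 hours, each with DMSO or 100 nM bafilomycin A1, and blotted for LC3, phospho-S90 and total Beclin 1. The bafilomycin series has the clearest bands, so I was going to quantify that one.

Base your choice on the DMSO series. Your bafilomycin treatment induces S90 phosphorylation even in full medium, which could hide a mild response and push you toward needlessly harsh restriction.

Normalize phospho-S90 to total Beclin 1, divide by the value for 100% medium with DMSO, and take the mildest restriction that consistently exceeds one.

Limited evidence implicates reactive oxygen species, since N-acetylcysteine prevents the drug-induced signal. You can check by pretreating separate fed wells at 5 mM for 1 hour before adding bafilomycin or DMSO.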